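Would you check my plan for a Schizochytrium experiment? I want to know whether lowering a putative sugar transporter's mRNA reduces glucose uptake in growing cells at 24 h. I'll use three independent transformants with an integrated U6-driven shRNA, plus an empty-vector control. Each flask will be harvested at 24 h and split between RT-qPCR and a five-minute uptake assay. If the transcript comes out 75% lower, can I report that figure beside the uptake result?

Marking the 75% down to allow for later loss of silencing would misstate the repression in the cells you assayed. Knockdown from an integrated hairpin can fade as Schizochytrium ages, and that matters when a first-day reading is used to describe production days afterward. Your RNA and uptake measurements come from the same harvest, and your conclusion concerns that same age. One time point is enough.

1. Inoculate the transformants and the empty-vector control at equal density in the same medium, with replicate flasks for each. Record density at harvest to confirm that all are still growing.

2. Split each sample as planned. Freeze or stabilize the RNA portion immediately, and begin the uptake assay promptly so that both portions represent the same cells.

3. Treat the RNA with DNase and include reactions without reverse transcriptase and without template. Use a validated reference gene, and check that both primer pairs amplify with close to full efficiency.

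4. Subtract the reference Ct from the target Ct for each sample. Then subtract the control's mean difference to obtain ΔΔCt. The fraction of transcript remaining is 2^(−ΔΔCt), so a value of two cycles corresponds to 75% knockdown.

5. Confirm that uptake is linear over the five minutes, subtract background, and normalize the rate to cell number or biomass. Express each transformant's rate relative to the control.

6. Show knockdown and uptake together for each transformant, averaging technical wells before calculating uncertainty. Agreement among independent transformants makes an insertion-site effect less likely. Describe the knockdown as a reduction in mRNA, since transporter protein need not fall by the same proportion.

Later samples or an extra transgene to sustain silencing would add nothing to this question. Go ahead as planned, and report the measured figure, uncorrected, as knockdown at 24 h beside the uptake rate.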